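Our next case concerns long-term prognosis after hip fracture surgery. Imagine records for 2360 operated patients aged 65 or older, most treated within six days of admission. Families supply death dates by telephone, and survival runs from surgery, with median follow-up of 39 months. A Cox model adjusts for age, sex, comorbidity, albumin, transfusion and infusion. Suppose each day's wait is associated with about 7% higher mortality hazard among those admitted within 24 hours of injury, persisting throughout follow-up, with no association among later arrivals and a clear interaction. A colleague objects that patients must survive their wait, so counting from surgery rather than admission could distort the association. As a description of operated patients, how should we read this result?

Let's follow a patient from admission. If she dies waiting, she never enters our records. If she reaches surgery, her wait is already known when her clock starts, so we credit her with no guaranteed survival. Counting from admission would actually introduce immortal time unless we delayed her entry until surgery.

We do compare patients at slightly different times since injury, but the offset is a few days against 39 months. That could matter while risk is changing quickly just after fracture, but it cannot plausibly sustain 7% per day for years. Deaths during the wait should be few, and removing the frailest from among those who wait longer would tend to weaken the association.

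We should also ask why she waited. Illness can both postpone surgery and shorten life, and our adjustments capture only part of that. This limits a causal claim but leaves the description intact.

So we can read the result as it stands. Among operated patients admitted within 24 hours, each extra day is associated with about 7% higher adjusted mortality hazard, or roughly 23% over three days, with no association evident in later arrivals. Surgery is an appropriate starting point for that statement.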